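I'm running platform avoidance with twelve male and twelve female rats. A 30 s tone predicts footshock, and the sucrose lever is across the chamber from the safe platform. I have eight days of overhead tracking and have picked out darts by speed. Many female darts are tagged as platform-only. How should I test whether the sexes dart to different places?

Relabel the darts before comparing sexes. Your detector keeps only the fast frames, so a rat that eases away from the lever and then rushes onto the platform can be tagged platform-only despite crossing the chamber. Take the track from one second before each onset to one second after each offset, and score it as platform, lever, both or neither. Compare category probabilities between sexes under both windows, accounting for repeated darts within rats. A difference that disappears may reflect where each sex moves fastest along a shared route.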